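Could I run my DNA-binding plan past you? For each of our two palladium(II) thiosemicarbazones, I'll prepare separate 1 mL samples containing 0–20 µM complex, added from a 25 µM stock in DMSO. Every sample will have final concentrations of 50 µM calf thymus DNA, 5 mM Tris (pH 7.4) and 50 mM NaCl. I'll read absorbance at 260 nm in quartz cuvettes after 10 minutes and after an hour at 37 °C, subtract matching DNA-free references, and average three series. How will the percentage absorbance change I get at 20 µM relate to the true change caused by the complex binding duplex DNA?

Stacked bases in duplex DNA absorb less at 260 nm than unstacked ones, so this method responds to anything that disturbs the helix. Binding can do that, but so can solvent, which makes me wonder how much DMSO comes in with the complex. Reaching 20 µM from a 25 µM stock takes 800 µL per millilitre, so your top sample is 80% DMSO. Even the 5 µM sample is 20%.

A percent or two would be harmless, but at 80% I'd expect the DNA to be largely or wholly denatured at 37 °C. Strand separation raises absorbance by roughly 30–40%, enough to swamp a binding signal or turn a real decrease into an apparent increase. Your DNA-free references remove the absorbance of the complex and solvent, but they contain no DNA to melt, so that change survives subtraction. Because DMSO rises in step with the complex, it could even look convincingly dose-dependent.

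Your percentage at 20 µM will therefore mostly reflect solvent denaturation and will have no dependable relationship to duplex binding. Subtracting a DNA sample in 80% DMSO wouldn't rescue it, since there would be little duplex left to bind.

I'd make a stock of about 2 mM, so that the top dose needs only 10 µL, and bring every sample and reference to 1% DMSO, including the DNA-only sample. Check that both complexes stay dissolved on dilution, then run the series as planned.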